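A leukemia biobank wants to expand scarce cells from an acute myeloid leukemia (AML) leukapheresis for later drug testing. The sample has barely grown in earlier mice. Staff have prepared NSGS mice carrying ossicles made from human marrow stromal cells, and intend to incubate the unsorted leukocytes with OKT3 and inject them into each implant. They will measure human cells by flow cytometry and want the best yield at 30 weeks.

Begin with what the cytometer counts. Approximately, human CD45-positive cells equal leukemia plus T cells, and each population depends on how many cells survive injection and how fast they grow.

The anti-CD3 antibody OKT3 coats T cells without removing them from the tube. Clearance may be more efficient in blood than in a niche, although this explanation is untested. Local injection can therefore leave survivors that outgrow slow AML, causing graft-versus-host disease before harvest.

Now consider the leukemia term. Circulating AML colonizes established ossicles about as well as locally injected AML, even without irradiation. Local delivery thus adds T-cell risk for little gain, so the biobank should inject intravenously.

Let ossicles develop for 4–8 weeks. Incubate with 1 µg OKT3 per million cells for 15–30 minutes, then give 0.4–1.0 million unwashed cells per mouse. Monitor weight, and analyze ossicles separately at harvest.

Evidence is thin and laboratories report mixed results, so check that this holds by measuring CD3 separately from CD33, CD34 and CD14 in monthly blood samples.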